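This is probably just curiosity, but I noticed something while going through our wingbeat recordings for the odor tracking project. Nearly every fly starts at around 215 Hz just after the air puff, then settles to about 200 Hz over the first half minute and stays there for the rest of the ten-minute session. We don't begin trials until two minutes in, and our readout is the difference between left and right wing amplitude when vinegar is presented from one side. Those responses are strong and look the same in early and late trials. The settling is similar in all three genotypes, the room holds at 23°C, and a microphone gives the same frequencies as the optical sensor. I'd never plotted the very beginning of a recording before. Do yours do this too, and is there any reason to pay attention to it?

That settling is normal for tethered flies, and nothing here needs changing. Wingbeat frequency commonly starts high and relaxes as the arousal from the puff and takeoff wears off, and 200 Hz is an ordinary steady value at 23°C.

Your own checks cover what would matter. The microphone confirms that the change is real, the genotypes behave alike, and it ends about ninety seconds before your first trial. Your steering responses also hold steady across the session, so there's no sign of any carryover.

Keep the two-minute wait. If a fly ever stops and needs another puff, give it about a minute before the next odor trial, since it will probably go through the same settling again.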